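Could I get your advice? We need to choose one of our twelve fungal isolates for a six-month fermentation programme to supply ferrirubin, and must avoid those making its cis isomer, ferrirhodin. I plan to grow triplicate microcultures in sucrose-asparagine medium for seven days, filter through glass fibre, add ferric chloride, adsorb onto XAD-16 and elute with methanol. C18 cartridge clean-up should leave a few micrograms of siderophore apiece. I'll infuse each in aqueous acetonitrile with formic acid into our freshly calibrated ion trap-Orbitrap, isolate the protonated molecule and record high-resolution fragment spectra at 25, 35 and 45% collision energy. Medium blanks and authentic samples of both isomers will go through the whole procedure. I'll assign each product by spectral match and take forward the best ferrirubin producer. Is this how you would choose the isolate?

The decision requires evidence that an isolate makes ferrirubin and also that it makes little or no ferrirhodin. These compounds share a formula and differ only in the double-bond geometry of their acyl groups, so both protonated iron complexes appear near m/z 1011.4. Neither calibration nor resolving power can separate them, and infusion sends both into the same fragmentation event.

Sample preparation could lose material, introduce background or isomerize the double bonds. However, the conditions are mild, and processed standards and medium blanks should expose serious losses or contamination. Isomerization seems unlikely without strong light or heat. A few micrograms is also ample for mass spectrometry, so these concerns do not justify changing the extraction.

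Spectral assignment is less secure. The isomers should give largely the same fragment masses, and collisional heating may erase their geometric difference before cleavage. Some intensities could differ, since the cis acyl group is better placed to leave as a lactone, and the standards would show whether that distinction is usable. Yet even distinguishable pure standards would not validate the screen, because a fungus may make both compounds. An extract containing mostly ferrirubin with a substantial minority of ferrirhodin would still match ferrirubin best at all three energies. Every control would pass, and an unsuitable isolate could enter six months of fermentation. Infusion intensity is also a weak guide to yield, because ion suppression varies between extracts.

The risk of selecting a mixed producer is high enough to warrant one change: replace infusion with reversed-phase LC-MS, with in-line absorbance detection near 435 nm. The gradient should resolve a mixture of the existing standards, including ferrirhodin at the lowest proportion that would disqualify an isolate. Retention time then assigns geometry, accurate mass confirms composition, and absorbance area ranks yield, probably using roughly a microgram per injection. The best ferrirubin producer without detectable ferrirhodin should go forward. How common mixed producers are here is unknown, but separation is very likely the safer basis for choosing.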